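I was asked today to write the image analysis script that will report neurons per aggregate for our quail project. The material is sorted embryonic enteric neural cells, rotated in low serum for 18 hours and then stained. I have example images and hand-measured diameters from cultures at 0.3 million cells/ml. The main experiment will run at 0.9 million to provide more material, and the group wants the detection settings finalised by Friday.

My first thought was to take a size filter from the examples. But those sit in the range where diameter hardly responds to density, which ends near 0.5 million. At 0.9 million I should anticipate smaller objects, even though aggregate growth limits itself. My filter could discard real aggregates and inflate neurons per aggregate by retaining only the largest.

I therefore need pilot images at both densities, with time, rotation and sorted fraction matched. I will check that 20× resolves the dense culture's small aggregates, set the cutoff there, and freeze it before the main run. Small or ragged clusters will get their own column.

Tiled whole samples will give me a check. For equal volumes and packing, the count ratio should be 3 × (new/old fraction incorporated) × (old/new mean cubed diameter). If diameters shrink and counts merely triple, I will look for missed objects, dead cells and free cells.

Support for this trend is narrow, so I want it repeated across sorts. If the group needs comparability with the examples, I will recommend more cultures at 0.3 million.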